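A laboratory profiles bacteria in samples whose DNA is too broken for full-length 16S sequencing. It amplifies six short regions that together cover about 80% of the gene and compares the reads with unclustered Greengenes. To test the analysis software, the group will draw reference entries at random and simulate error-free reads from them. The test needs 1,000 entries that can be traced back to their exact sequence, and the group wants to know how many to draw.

Start from what a read records. It reports the bases between two primers, as far as the read length allows, and nothing else. Two references that amplify alike and agree at those bases produce identical data at any depth.

An entry is therefore identifiable only if every other entry differs from it somewhere visible. Covering 80% of the gene may separate it from any one neighbour quite often, but an unclustered database supplies many near-identical neighbours, and a single unseparated one is enough to spoil uniqueness. Expect only about 40% of entries to be unique with six regions, against about a fifth with V4. Extra regions make the groups much smaller while leaving most entries with company.

This reasoning gives a way to count the rate.

1. Fix the reference set. Collapse duplicates, expand entries with up to three ambiguous bases, and discard those with more.
2. Run in silico PCR on the entire database, allowing about two mismatches per primer.
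3. Remove primers and keep only the bases the reads reach.
4. Group entries that agree in all six regions, treating failed amplification as its own state.
5. Let p be the fraction of entries that amplify and have a group to themselves.

Each random draw is unique with probability p, so the yield from N draws is approximately binomial, with mean Np and standard deviation √(Np(1−p)). To reach K with 99% probability, choose the smallest N for which

Np − 2.33√(Np(1−p)) ≥ K.

For K = 1,000, a provisional p of 0.39 gives about 2,720 draws. That rate rests on one database and one panel, and the formula does not allow for a wrong p. Until you have counted, use a lower value such as 0.35, which gives about 3,030. Finally, check the drawn entries for uniqueness against the whole database and compare the yield with Np.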